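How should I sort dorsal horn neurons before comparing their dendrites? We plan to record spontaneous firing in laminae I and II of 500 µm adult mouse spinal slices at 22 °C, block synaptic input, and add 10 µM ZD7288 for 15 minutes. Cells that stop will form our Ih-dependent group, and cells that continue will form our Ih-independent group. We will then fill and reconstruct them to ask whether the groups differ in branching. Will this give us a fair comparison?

Best answer: Extend the ZD7288 application to 90 minutes before sorting anything. In this preparation, 10 µM can need well over an hour to remove nearly all of Ih. At 15 minutes, your "independent" group would include cells firing with much of the current intact. Mixing those with resistant cells could hide a real anatomical difference, however good your reconstructions are.

Assign the cells this way:

1. Perfuse at 5 mL/min with 5 µM NBQX and 20 µM picrotoxin for 30 minutes. Use minutes 25 to 30 for the control rate. Most irregularly firing cells will be inhibited, while most regular ones will carry on.
2. Leave both blockers in and add 10 µM ZD7288 for 90 minutes. Use minutes 85 to 90 of that application for the test rate.
3. Divide the test rate by the control rate. A ratio of 0.20 or less counts as inhibited. Use only spontaneous spikes, since ZD7288 can increase responses to current pulses.
4. Interleave vehicle recordings of the same duration to see how much firing fades with time alone.

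To confirm the timing at your recording depth, voltage-clamp a few separate cells in drug and a few in vehicle. Step from −62 to −132 mV for 1.5 seconds every five minutes, and subtract the instantaneous current from the steady-state current to get Ih. It should be almost gone in drug at a time when it is still stable in vehicle.

Expect roughly three quarters of the cells that withstand synaptic blockade to be inhibited, so budget enough fills for the smaller, resistant group. Inhibition is evidence for Ih dependence but falls short of proof, because rundown or off-target action could contribute over such a long application. Name the groups "ZD7288-inhibited" and "ZD7288-resistant", assign them at 90 minutes, and then compare their branching.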